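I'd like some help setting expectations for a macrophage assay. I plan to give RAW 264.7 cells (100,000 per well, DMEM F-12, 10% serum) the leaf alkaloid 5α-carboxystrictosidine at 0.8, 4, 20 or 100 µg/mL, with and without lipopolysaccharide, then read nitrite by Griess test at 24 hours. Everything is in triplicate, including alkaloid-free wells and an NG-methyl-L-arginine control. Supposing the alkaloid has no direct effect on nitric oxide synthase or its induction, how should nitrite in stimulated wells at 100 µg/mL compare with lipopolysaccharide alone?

Let's start with what we measure. Lipopolysaccharide induces nitric oxide synthase, the nitric oxide oxidises in the medium, and we turn the accumulated nitrite into a pink dye. If the enzyme and its induction are untouched, the alkaloid could still lower the signal by leaving us fewer working cells or by diverting the chemistry.

We'll take the cells first. With a molecular weight of about 575, our top dose is roughly 175 µM, high enough to ask about toxicity, and losing a third of the cells early could look like respectable inhibition. But this is a very polar glucoside carrying both an amine and a carboxylate, so we expect poor passive entry and little membrane disruption. Substantial killing seems unlikely, though a viability reading on the remaining cells would help us interpret any drop.

Now we look at the chemistry. The molecule has a secondary amine and an indole, both of which can be nitrosated, and it outnumbers our likely nitrite, roughly 20 to 50 µM. Could it steal the signal? During culture, nitrite is barely reactive at neutral pH, and the short-lived nitrosating intermediates mostly meet water, bicarbonate and millimolar amino acids. Once we acidify, a typical Griess reagent supplies sulfanilamide in roughly a hundredfold excess over the alkaloid, and it reacts rapidly. The alkaloid would have to be an exceptional trap to compete, so we expect a small loss at most. Its indole absorbs in the ultraviolet, well away from our reading near 540 nm.

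So we should expect nitrite at 100 µg/mL to be about the same as with lipopolysaccharide alone, with no convincing trend across the doses. Unstimulated wells should stay near baseline, while NG-methyl-L-arginine should give a clear reduction.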